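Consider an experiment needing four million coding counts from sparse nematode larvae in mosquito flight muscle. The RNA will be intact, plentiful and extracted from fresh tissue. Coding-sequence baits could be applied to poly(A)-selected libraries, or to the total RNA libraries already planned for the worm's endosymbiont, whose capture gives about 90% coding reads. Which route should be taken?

Selecting by the tail biases coverage in degraded samples, but this RNA is intact. The weightier issue is whether one purification can be dropped because another seems to do its job. That holds only if the remaining step rejects the same contaminant, and success with a different target cannot guarantee it.

Here the baits would have to exclude rRNA unaided. They do for the bacterium, but for unknown reasons may fail to for a eukaryote, leaving the worm undersampled. Only 20-30% of its mapped reads may be coding.

Required reads equal desired counts divided by the product of the target-mapped and coding fractions. Rough values for a scarce worm give 4 million / (0.25 × 0.2), or 80 million, from total RNA, and 4 million / (0.5 × 0.5), or 16 million, after selection. Take the poly(A) route for the worm. As laboratories disagree about this penalty, verify both fractions on the sparsest sample, mapping to all three genomes and counting multimapping rRNA too.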